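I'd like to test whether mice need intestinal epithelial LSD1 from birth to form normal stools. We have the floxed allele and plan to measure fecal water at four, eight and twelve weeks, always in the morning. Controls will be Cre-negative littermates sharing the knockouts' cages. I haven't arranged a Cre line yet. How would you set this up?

Most people would ask about cage differences in gut flora, but your shared housing covers that. I'd think about measuring an entire organ after a manipulation that might reach only part of it, since the untouched remainder can hide the loss. Neuroanatomists meet a related gap when small tracer injections miss the earliest-born cortical neurons, which then land in the wrong class.

Your overlooked population would be crypts that keep LSD1. They probably absorb enough to preserve normal stools, giving you a false negative.

Don't treat Villin-Cre lines as equivalent. The constitutive Robine line can spare 10-40% of the epithelium and leave mice looking fine, whereas full deletion with JAX 021504 can cause diarrhea and slow growth. Order 021504, but verify it, as other groups' results are mixed. Before building the cohort, stain Swiss rolls of every segment for LSD1 and require almost no positive crypts. Repeat that count at twelve weeks.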